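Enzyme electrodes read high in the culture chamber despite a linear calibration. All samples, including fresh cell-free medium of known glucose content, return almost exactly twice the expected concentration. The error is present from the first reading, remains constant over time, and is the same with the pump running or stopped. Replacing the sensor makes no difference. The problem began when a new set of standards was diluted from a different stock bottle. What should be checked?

Check the new stock first, because the standards are almost certainly half their assumed concentration. That leaves the calibration linear but doubles every result. Compare the two bottles' labels and the dilution arithmetic, looking for 0.5 M used as 1 M or an extra twofold dilution. Confusing monohydrate with anhydrous glucose would explain only about 10%.

To confirm, run a new standard beside one of the same nominal concentration from the old stock or a certified solution. It should give half the blank-subtracted current.

Then remake the standards and recalibrate against the known medium as a check. If starting from powder, let the stock stand overnight, since glucose oxidase uses only the beta anomer and freshly dissolved glucose reads low. Existing results can be rescaled once the factor is measured.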